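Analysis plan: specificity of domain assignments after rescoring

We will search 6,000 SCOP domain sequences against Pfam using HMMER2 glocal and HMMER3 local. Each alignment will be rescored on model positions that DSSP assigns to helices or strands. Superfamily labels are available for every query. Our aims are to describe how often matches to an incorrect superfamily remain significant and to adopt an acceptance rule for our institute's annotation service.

Acceptance thresholds will be estimated independently for the two programs. A common rule of E ≤ 0.1 would be lax for both, and would pass a larger proportion of HMMER3's reported false matches, which tend to look more significant after rescoring.

We will first reserve some superfamilies for validation. Each superfamily will be linked to all its Pfam models, and matches to any other model will count as negatives. Within each program, we will order the calibration negatives by fold-critical E-value and take the first percentile as the primary threshold and the tenth as a permissive alternative. We anticipate HMMER3 thresholds roughly a hundredth to a thousandth of HMMER2's. Because the generality of that gap is uncertain, the measured percentiles will govern.

The reserved superfamilies will provide sensitivity and error estimates, and strong negatives will be inspected for structural similarity. Counts will accompany all rates because the programs report different numbers of negatives. Rates will be described as conditional on reporting, and will not be used to rank overall accuracy.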